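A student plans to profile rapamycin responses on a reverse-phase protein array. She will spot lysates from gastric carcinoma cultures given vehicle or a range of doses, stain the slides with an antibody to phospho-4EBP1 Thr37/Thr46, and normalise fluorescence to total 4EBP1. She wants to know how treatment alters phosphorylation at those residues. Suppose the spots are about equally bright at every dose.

**1. Does steady fluorescence establish steady phosphorylation?**

No. A spot sums everything the antibody binds, including singly and doubly phosphorylated 4EBP1. In gastric carcinoma cells, a high rapamycin exposure lifts the single form about threefold and removes roughly three quarters of the double form. Such changes might offset each other in a spot. Whether the forms diverge at nanomolar doses is unsettled.

**2. How can she obtain each form's response?**

She grows cultures for six passages in light or heavy (Lys+8/Arg+10) medium, giving vehicle to the light and drug to the heavy. She mixes equal protein, digests it with trypsin and captures peptides on beads bearing the same antibody. MALDI separates the forms by about 80 Da. Because isotope partners bind and ionise alike, each heavy/light ratio gives that form's fold change.

**3. How should she decide whether rapamycin acted?**

She should blot the arrayed lysates for 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and total proteins. Active drug should lower phosphorylation there, and she should score every dose that does so as having acted, despite the unchanged spots.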